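After four hours near boiling, most of the canadine in a fermentation broth is gone, yet only about a quarter of the eventual berberine has formed. The rest probably sits in partly oxidised forms. Anyone watching only the starting compound turns off the heat too soon.

In Hydra, gadolinium increases the cups with which cells swallow fluid, but dye-filled vesicles do not detectably increase. The cups may stall, or the dye may miss vesicles. In both cases, a measurement taken partway along a process is a poor forecast of its output.

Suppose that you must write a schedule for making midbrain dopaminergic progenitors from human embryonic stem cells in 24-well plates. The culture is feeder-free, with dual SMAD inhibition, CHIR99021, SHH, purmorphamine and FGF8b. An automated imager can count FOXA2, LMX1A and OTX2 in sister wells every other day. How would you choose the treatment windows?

All three counts can level off before the process ends. A plateau in an early measure looks like completion, even when a later requirement is unmet.

| Role | Broth | Hydra | Progenitors |
|---|---|---|---|
| Early sign | Canadine lost | Cups | FOXA2, LMX1A, OTX2 |
| Wanted outcome | Berberine | Filled vesicles | EN1 co-expression |
| Tempting economy | Less heating | Fewer animals | Shorter purmorphamine exposure |

Windows set by those counts could therefore leave midbrain identity overestimated. The cases share no mechanism, and Hydra gives no reason to think that longer treatment always helps. Here it happens that continued purmorphamine can markedly enlarge the EN1-positive fraction while the three routine percentages remain unchanged. The cause is unknown.

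Begin with 2 µM purmorphamine and 100 ng/mL SHH from day 1 through day 16, and add EN1 to the imaging. Test purmorphamine withdrawal at one week in at least three differentiations, keeping WNT, FGF8 and harvest day fixed. Select the window by EN1/LMX1A double-positive cells per total nuclei, requiring that FOXA2 and OTX2 be preserved.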